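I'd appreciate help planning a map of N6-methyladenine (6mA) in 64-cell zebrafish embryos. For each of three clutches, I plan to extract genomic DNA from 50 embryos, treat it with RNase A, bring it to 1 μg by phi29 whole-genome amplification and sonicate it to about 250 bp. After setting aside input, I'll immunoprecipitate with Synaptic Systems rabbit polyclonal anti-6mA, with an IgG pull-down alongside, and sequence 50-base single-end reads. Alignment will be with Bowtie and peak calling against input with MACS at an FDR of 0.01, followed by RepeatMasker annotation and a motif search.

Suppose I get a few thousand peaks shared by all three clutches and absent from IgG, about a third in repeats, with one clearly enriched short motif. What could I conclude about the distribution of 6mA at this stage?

The step that concerns me is the amplification before the pull-down. Phi29 copies 6mA as ordinary adenine, so every new strand is unmethylated. Fifty 64-cell embryos contain about 3,200 cells, or roughly 10 ng of nuclear DNA, plus mitochondrial DNA. Original strands would therefore make up only a percent or a few of your microgram. Their marks survive, but a site would need to be heavily methylated and very efficiently recovered to stand out against roughly a hundredfold excess of unmodified copies.

Could the antibody give convincing peaks anyway? Anti-6mA antibodies can bind unmodified DNA with sequence preferences, including for simple repeats, and here that DNA is nearly all they will encounter. Such binding would recur in every clutch and could readily yield a motif. Input corrects for uneven amplification and IgG for general stickiness, but neither reproduces this antibody's preferences. A third of peaks in repeats is also unremarkable in a genome that is about half repetitive.

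You could conclude essentially nothing about 6mA distribution. The peaks and motif would most likely map antibody binding to unmethylated DNA, since what you have designed is the usual negative control. Immunoprecipitate native DNA instead, pooling roughly 5,000 embryos per microgram or validating a low-input protocol, and amplify only after the pull-down. Run amplified DNA alongside, with methylated and unmethylated spike-ins, and retain only peaks enriched over that control. Confirm selected sites by an antibody-independent method, and check overall 6mA by LC-MS/MS on dechorionated, washed embryos, since bacterial DNA can supply that signal.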